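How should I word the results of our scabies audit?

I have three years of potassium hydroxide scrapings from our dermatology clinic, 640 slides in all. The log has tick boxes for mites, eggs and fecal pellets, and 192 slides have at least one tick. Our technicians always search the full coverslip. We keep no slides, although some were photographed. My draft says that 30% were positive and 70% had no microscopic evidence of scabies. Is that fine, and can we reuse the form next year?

I would change the claim about the 70%. You know only that three boxes were left empty. Scraping chops up mites, and eggs break when they hatch, so some slides hold only remnants. A technician can search every field and still pass over these if the form has no place for them.

First ask each technician what they did with a lone leg or an empty half shell. If everyone reliably ticked "mite" or "egg", this undercount does not affect you. Otherwise you would reread the slides, but yours are gone, and selected photographs cannot replace them. In that case, write:

"Mites, eggs or fecal pellets were recorded on 30% of slides, a lower bound on microscopically confirmable scabies. The remainder had none of these three recorded. Fragments were not recorded separately."

You could be missing as many as a third of your positives, or far fewer if those slides also carried pellets. That estimate is poorly established, so don't scale your figure up.

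Next year, train everyone with reference pictures, read at 100× and provide five boxes:

1. A mite has its mouthparts and most of its body in one field.
2. An egg has an unbroken shell.
3. A mite fragment is a leg, a piece bearing mouthparts, or a body piece, sometimes showing only a bristle or a few spines.
4. An eggshell fragment is a V-shaped split shell, a boat-shaped half, a sliver or an irregular scrap.
5. Pellets must lie in piles, and need two experienced readers' agreement when they are the only finding.

Photograph slivers and scraps and get a second opinion before discarding the mount. Report slides with any accepted finding over slides examined, alongside the three-box rate and the rate without sliver-only or scrap-only positives. That will show what fragments add in your clinic. Even five empty boxes cannot rule out infestation.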